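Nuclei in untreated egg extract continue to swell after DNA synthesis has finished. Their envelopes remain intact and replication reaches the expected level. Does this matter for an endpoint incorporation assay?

No, this is normal and should not affect your assay. Nuclei in egg extract keep importing protein and expanding their envelopes after S phase, so their size is not a measure of DNA content. Incorporated label stays in the DNA, and relicensing is blocked in intact nuclei by geminin and Cdt1 destruction, so the signal should simply plateau after one round.

With intact envelopes and the expected amount of synthesis, you can carry on with the same protocol. A few habits will keep the endpoint reliable:

1. Stop all samples at the same time, shortly after the untreated control reaches its plateau. This is often 90 to 120 minutes at 21 to 23 °C, but extracts vary, so establish it once for each batch.
2. Keep the sperm concentration constant and express synthesis relative to input DNA. For TCA precipitation or gel measurements, nuclear volume does not enter the calculation.
3. Mix gently with a cut tip before sampling, because large nuclei are fragile and can be unevenly distributed. It is even easier to dispense equal aliquots at the start and add stop buffer directly to each.
4. If you measure fluorescent nucleotide by microscopy, use background-subtracted integrated intensity over the whole nucleus. Mean intensity falls as the same label spreads through a larger volume.

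If you later compare treatments, add a sample in mid S phase, often around 45 to 60 minutes. A slowed reaction can catch up with the control and look normal at a late endpoint.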